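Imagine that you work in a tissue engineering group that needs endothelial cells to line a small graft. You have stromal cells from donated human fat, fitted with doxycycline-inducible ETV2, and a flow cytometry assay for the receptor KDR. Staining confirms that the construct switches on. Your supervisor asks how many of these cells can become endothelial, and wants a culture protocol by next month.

Most of you would add the drug, leave it in, and count KDR-positive cells at the end. You might get plenty. But that single condition cannot tell you whether you helped the cells or held them back.

Begin with the factor's natural history. ETV2 rises when endothelium is specified and then falls, and prolonging such a factor can backfire. In zebrafish fast muscle, one heat shock induction gives robust ectopic kdrl:GFP. Give four, 12 hours apart, and you should expect essentially none, even though you are watching a direct target.

Yet cultured human cells can convert over days of uninterrupted ETV2. Nobody knows why the systems differ, and the fish evidence is qualitative. So your most important decision is to make the schedule an experimental variable.

First, give one pulse at several times after plating to find when the cells respond. Wash out the drug and follow ETV2 transcript, ETV2 protein and KDR. If the transcript outlasts the gap between doses, your pulses amount to sustained exposure.

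Second, compare one, two and four pulses, with a common start and a common harvest. Treat cells lacking the construct identically.

Third, include about ten days of continuous induction, then withdraw doxycycline from half of those wells while the rest stay induced. Use the same VEGF and TGF-β inhibitor treatment in every arm. With fat-derived cells, plan on roughly half becoming KDR-positive under continuous induction, and expect withdrawal to improve maturation.

Fourth, score later markers, such as CD31 and von Willebrand factor, and count living cells. If signal fades, follow individual cells, stain for apoptosis, and look again after recovery before you reach for more drug.

Finally, label the starting stromal cells to establish where the endothelium came from, and test whether it can line a perfused channel. Choose the schedule that delivers the most living, functional cells.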